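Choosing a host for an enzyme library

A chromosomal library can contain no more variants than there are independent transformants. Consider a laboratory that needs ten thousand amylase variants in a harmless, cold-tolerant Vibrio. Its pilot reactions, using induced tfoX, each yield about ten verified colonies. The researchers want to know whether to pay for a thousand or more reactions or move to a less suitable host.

Such counts arise from uptake machinery controlled by two regulators, TfoX and QstR. When only TfoX is supplied, scarce QstR can hold yields far below capacity. Before sizing the library or deleting a nuclease, express both from one inducible operon. Compare resistant colonies per viable cell against tfoX alone and empty vector, using equal donor DNA, and budget from the best measured yield. Weak transformers may gain 100-fold, though evidence is sparse. Efficient hosts should gain little, and hosts yielding nothing may remain negative.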